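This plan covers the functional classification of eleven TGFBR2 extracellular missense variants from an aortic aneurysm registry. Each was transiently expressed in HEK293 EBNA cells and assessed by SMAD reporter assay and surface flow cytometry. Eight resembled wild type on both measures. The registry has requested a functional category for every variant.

No variant will be declared normal from these data alone. Production cells can hide signalling and surface defects, possibly through better folding, although supporting evidence is limited. We will repeat both measurements under matched conditions in aortic smooth muscle cells and an unrelated non-production line. Transfection-corrected activity, (variant − empty vector)/(wild type − empty vector), will be judged against each host's benign and pathogenic controls, including a mild folding mutant where available. Passing in both will mean normal, and failing in both damaging, regardless of the HEK293 EBNA result. Other patterns will remain unresolved.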